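A volunteer sees a beach photograph slightly different from one studied earlier, and calls it "new". Memory tests often count this as noticing the change, although someone who never recalls the original gives the same answer. Easily forgotten pictures thus earn unearned credit, unless "similar" is offered and scored separately. In general, when two routes lead to one score, a group can excel by the route that nobody meant to measure.

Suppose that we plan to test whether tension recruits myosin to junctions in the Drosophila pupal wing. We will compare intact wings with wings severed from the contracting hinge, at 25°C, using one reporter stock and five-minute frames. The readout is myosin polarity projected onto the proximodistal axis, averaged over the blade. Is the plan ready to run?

Severing changes the tissue's shape as well as its tension, and a projected score has two routes upward: stronger polarity and better alignment. Alignment corresponds to forgetting the picture. If the hinge draws enriched junctions into line, intact wings will score higher, and tension will get credit for recruitment. Unlike the memory test, this experiment needs no new response option, because the images already distinguish the routes.

In the embryo, a pull can rotate myosin-rich junctions towards an axis and raise projected polarity without recruiting anything. Reports are mixed even there, so in the wing this is a suspicion to check. Before running, add plots of cell and junction orientation for both groups. Fit each cell's junction intensities against angle as m + a·cos2θ + b·sin2θ, and compute √(a² + b²) before averaging. Make this amplitude and its rate of change the primary outcomes, with alignment analysed separately.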